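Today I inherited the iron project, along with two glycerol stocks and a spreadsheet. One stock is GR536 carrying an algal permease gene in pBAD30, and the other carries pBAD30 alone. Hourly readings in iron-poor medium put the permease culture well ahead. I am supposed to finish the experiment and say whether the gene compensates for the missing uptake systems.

That gap could mean that the control is dying. GR536 harbours ϕ80, and intact pBAD30 promotes lysis that eases when the cloning site is disrupted. The permease might be serving merely as inserted DNA.

My priority is therefore to add the untransformed host, an unrelated insert and an inactive permease. If they all keep pace with the candidate, I have no rescue.

I'll run everything with and without ample iron, reading every six minutes. On linear axes I'll look for stalls below about OD600 0.25, which regrowth could have hidden from the spreadsheet. Around any stall, I'll count viable cells and spot tenfold dilutions of cleared supernatant on sensitive and matched ΔfhuA lawns. Plaques on only the sensitive lawn would fit ϕ80.

If the control fails, I'll remove the host's resistance cassettes with FLP and adopt the inactive construct. The prophage stays, so I must recheck that this control tracks the untransformed host. Only an advantage specific to iron limitation will count, and transport itself will still need an uptake assay.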